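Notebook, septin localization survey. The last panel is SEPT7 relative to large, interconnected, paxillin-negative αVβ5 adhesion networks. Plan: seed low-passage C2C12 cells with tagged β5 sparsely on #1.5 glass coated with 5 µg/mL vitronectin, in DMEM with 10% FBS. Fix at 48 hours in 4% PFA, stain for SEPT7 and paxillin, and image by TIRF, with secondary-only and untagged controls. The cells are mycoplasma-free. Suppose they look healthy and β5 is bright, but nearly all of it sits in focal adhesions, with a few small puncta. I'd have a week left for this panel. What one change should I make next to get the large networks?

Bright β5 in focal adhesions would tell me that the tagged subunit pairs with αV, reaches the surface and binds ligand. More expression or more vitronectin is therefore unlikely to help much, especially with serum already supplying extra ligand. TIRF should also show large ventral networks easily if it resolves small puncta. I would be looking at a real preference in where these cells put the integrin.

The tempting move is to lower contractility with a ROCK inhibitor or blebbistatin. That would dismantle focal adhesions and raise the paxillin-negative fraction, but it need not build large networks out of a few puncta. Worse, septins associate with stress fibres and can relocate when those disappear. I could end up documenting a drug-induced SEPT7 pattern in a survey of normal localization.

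Waiting would be gentler, but would networks arrive within my week, and would another surface bring them sooner? Knowing what the receptor binds answers neither question, so here I depend on what has been observed experimentally in these cells. Serum-grown C2C12 on vitronectin tend to show small reticular adhesions at about four days and large networks only at about ten. Fibrillar collagen I usually brings them out in one to three days. The reason is unresolved and the evidence is modest, but staying on vitronectin clearly risks missing the deadline.

I will seed the same cells, still in 10% FBS, on a thin film of neutralized, polymerized collagen I. It must be thin enough for TIRF, and I can't assume a dilute acidic coat would do the same job. Fixing coverslips at 48 and 72 hours will show whether it works while leaving time to repeat. I will identify networks by connected β5 signal without paxillin, as they are mostly clathrin-free and should be scored separately from plaques.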